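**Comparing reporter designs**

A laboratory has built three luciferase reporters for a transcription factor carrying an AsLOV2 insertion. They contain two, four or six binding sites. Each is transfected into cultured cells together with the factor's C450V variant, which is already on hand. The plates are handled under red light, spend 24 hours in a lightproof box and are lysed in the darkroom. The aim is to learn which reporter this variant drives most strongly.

Rank the reporters as usual: subtract background, normalize for transfection and compare replicate means.

C450V becomes a concern under hours of blue light, when it can still switch substantially and Q513L is the better first choice for a dark-state control. These plates receive no blue light, so there is nothing to drive that response, and no new mutant is needed.

Laboratories report mixed results on how well such mutants lock. If illumination is added later, check the variant in light and darkness at the intended exposure.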